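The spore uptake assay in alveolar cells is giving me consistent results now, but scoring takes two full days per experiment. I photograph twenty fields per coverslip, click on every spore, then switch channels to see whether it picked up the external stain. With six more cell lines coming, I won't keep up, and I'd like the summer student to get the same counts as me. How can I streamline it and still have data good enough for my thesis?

I'd automate the counting in CellProfiler, which is free and will give you and the student the same numbers from the same images. Your hand-scored experiments are a ready-made validation set.

Have it identify spores in the channel that shows all of them, split touching ones by shape, and measure background-subtracted external stain in each, expanding the outline by a pixel or two to catch the rim. Count nuclei and outline the cells too, ideally with a whole-cell stain. Call a spore internal only if it lacks external stain and lies within a cell. Set the cutoff for each experiment by a fixed rule, such as the valley between dim and bright spores on coverslips with cells. Export both percent internalized and spores per cell, since the lines may differ in binding.

If your stain is calcofluor, check it once per line. Aspergillus spores on epithelial cells can stain weakly while still outside, so a cutoff from cell-free spores can greatly inflate uptake. Your system may differ, so compare with confocal z-stacks at an early and your usual time point, using prelabelled spores and fluorescent wheat germ agglutinin to mark membranes. If outside spores are dim, score by position in stacks, or use an antibody checked the same way.

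Tune the pipeline on about ten fields, then test on twenty or thirty others, including crowded and dim ones. Agreement within about five percentage points, with no bias between conditions, is a reasonable target. Have the student score some of those blind too, and put the comparison in your thesis. Then freeze the settings, save outline overlays and skim them after each run. Recheck a few fields for every new line, because cell outlines are the likeliest thing to fail. Cellpose often helps with awkward shapes, and ilastik is useful if your spores are visible only in brightfield.

You may also be able to photograph less. Recalculate old results using ten fields, and if they barely move, use ten, aiming for at least 200 spores per coverslip. Your n is the number of independent experiments, so spare time is better spent there. Keep exposures fixed and choose fields in the nuclear channel or from preset stage positions.

Allow about a week for setup. Meanwhile, Fiji's Find Maxima can mark the spores on a two-colour composite, which removes most of the clicking and channel switching.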